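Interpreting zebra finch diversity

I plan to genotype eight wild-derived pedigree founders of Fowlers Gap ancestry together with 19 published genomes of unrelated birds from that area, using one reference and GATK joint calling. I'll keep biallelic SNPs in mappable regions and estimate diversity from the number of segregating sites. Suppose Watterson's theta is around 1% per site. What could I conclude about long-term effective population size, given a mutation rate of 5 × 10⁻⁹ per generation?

Let's start with what Watterson's theta responds to, which is the number of variable sites, however rare the variant. With 27 birds we have 54 chromosomes and a harmonic correction of about 4.6, so a theta of 1% means that roughly 46 of every 1,000 callable bases segregate.

Could pooling two collections supply that signal? Differentiation would add private variants, but both sets trace to the same area, and Australian zebra finches are mobile and show little population structure. To inflate theta severalfold, we would need deeply separated populations. Mild drift or relatedness among the founders would probably shift it by only a few percent, and each set would give a similar value alone.

Could errors supply it? If the birds had little true diversity, we would need a false variant every 20 to 25 bases, overwhelmingly singletons or sites with odd depth and allele balance. That is implausible after ordinary filtering in mappable regions. Missed rare alleles and discarded multiallelic sites work modestly the other way, and we need to divide by callable length rather than the whole genome.

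We can therefore use the diploid autosomal relation, Ne = θ/(4μ), giving 0.01/(2 × 10⁻⁸), or about 500,000. We can conclude that the long-term effective size is of the order of half a million, scaling inversely with the assumed mutation rate. That summarises the ancestry of the wider interbreeding population, including past growth and selection at linked sites, and is not a count of birds now at Fowlers Gap.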